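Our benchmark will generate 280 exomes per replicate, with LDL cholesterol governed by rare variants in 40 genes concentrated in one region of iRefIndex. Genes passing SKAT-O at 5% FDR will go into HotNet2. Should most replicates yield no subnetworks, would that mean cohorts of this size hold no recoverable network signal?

We will not conclude that, because HotNet2 cannot run on fewer than 20 genes, and this cutoff loses sensitivity even when enough pass. Switching to the top 50 or 100 would drop precision below half, while local FDR inflection points give unstable results. With a short, lenient list, roughly half the reported genes should be causal at the best edge threshold. We will therefore judge recovery after assigning −log p heat to genes under FDR 0.5, or the best 20 whenever fewer qualify, and zero to the remainder.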